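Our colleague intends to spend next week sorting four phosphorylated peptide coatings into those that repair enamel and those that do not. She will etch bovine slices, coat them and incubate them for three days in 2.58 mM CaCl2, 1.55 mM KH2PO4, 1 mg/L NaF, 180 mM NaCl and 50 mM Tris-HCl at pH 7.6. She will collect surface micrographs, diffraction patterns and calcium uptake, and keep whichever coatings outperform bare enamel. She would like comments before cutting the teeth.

A short soak in supersaturated buffer is the routine screen, but it can make a working coating look useless. Two related peptides that direct ordered regrowth on bovine enamel in artificial saliva give disordered mineral after three days in this recipe, as uncoated slices do. Whether her four share that behavior is open, so she could not trust a negative result. Changing the medium is the main revision I would ask for.

1. Apply each preassembled peptide at 25 µM to etched slices for 12 hours.
2. Prepare uncoated and unmodified-peptide controls, and set aside etched-only and sound enamel as hardness references. Include a coating known to work if one is available.
3. Incubate at 37 °C in commercial artificial saliva, renewed every day. The Gladness product works, but other recipes cannot be assumed to match it.
4. Allow six days. Order begins to show at three, and effective coatings have compact, ordered layers at six.
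5. Examine cross-sections by scanning electron microscopy and measure hardness by nanoindentation. Expect a good coating to restore most of the lost hardness, with wide scatter, and controls to restore almost none.

Her diffraction and uptake data cannot decide the matter. Etched enamel and disordered deposits both give hydroxyapatite peaks, and even an ineffective coating can increase calcium uptake. Nor is diluting the buffer a proven remedy, since the reason it fails has not been established.

If she wants to retain the buffer, she should run coated and uncoated slices in both media for six days and compare them with etched-only enamel. She can keep it for any coating that gains a hard, ordered layer there while bare slices do not. Repair in saliva alone means switching. If nothing works in either, she needs a known effective coating to separate poor peptides from a poor setup.

She should advance the coatings that repair in saliva, and reject, for these conditions, those that fail beside a successful one.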